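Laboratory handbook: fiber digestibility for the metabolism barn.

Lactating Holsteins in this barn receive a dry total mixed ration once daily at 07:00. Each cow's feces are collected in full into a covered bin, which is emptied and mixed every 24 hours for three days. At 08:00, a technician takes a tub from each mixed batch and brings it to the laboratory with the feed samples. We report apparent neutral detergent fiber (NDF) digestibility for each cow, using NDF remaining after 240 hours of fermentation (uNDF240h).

Collection time matters when a grab sample stands in for a whole day. Under once-daily morning feeding of a dry ration, fecal uNDF240h tends to be lowest 0–4 hours after delivery and near its peak at 12 hours, so grabs are better taken at about 8 hours, or at both 12 and 24. Here, each tub comes from a full day's mixed output and already includes the peak and the trough. Keep the 08:00 routine and process the samples as usual.

1. Match each tub to its cow, date and batch. Digestibility is calculated for individual animals, so material from different cows must stay separate.
2. Take the same fraction of each day's output for a cow's three-day composite, using the batch weights. This gives each day its proper share of the total.
3. Combine the ration samples from the corresponding feeding days. The diet values must describe the feed that produced these feces. If the cows sorted their feed, analyze refusals and calculate the composition actually eaten.
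4. Dry feed and feces at 55–60 °C, then grind them to the laboratory's standard size. Gentle drying limits heat damage that can inflate fiber values, and grinding makes small test portions representative.
5. Measure dry matter, NDF and uNDF240h with the same procedures for both materials. Express concentrations on a dry matter basis so that moisture does not distort the comparison.
6. Calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. The marker becomes more concentrated as feed is digested, so its ratio estimates how much dry matter remains.
7. Report each cow's value and the group mean, stating that the feces came from mixed 24-hour collections. The values represent daily digestibility and need no extra sampling times or allowance for time of day.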